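The genetic driver Atoh1-CreERT2 is supposed to let people watch Merkel cells, the skin's touch sensors, at work. In mouse mouths, my reading says, it can label mostly other cells, whose perfectly real pressure responses are then assigned to the wrong type.

Stool gene searches are supposed to reveal bile acid conversion. In short bowel syndrome they find several pathway genes despite almost no product, probably from bacteria with related enzymes. Both identifiers include strangers.

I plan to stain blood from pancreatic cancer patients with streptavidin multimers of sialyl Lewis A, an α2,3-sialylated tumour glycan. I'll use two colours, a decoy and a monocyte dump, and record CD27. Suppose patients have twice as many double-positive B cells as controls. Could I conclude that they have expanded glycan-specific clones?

I would again have one identifier on new ground, where strangers can be counted and their behaviour misassigned. The multimer is my driver or gene search, and the strangers might be B cells with Siglecs, receptors for sialic acid. A rise in those could mimic clonal expansion, so I couldn't conclude it yet.

Sialylated group B Streptococcus probes apparently bind B cells this way, despite dump, decoy and dual labelling. They need a 10 µg/mL anti-Siglec-9 pre-block and exact-pair counting.

My glycan may need another blocker. I'll try that one on split samples, with an unrelated sialylated probe in different colours, looking for fewer shared binders. Then I'll compare groups using only blocked cells that show my probe's two fluorochromes alone.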